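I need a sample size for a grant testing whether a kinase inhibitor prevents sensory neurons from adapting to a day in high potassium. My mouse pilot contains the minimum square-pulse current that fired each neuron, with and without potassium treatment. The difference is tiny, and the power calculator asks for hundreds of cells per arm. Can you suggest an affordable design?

Redo the pilot before calculating power, because abrupt pulses can conceal weakened firing, probably by beating sodium channel inactivation. Give each neuron both 1 s ramps, increasing by 10 pA to at most 1 nA, and 1 s steps at one through four times step rheobase, counting spikes. Retain cells that fire only to steps as ramp failures, censored at 1 nA. Then power the inhibitor comparison on ramp rheobase and the proportion of failures, allowing for variation between mice. If those outcomes separate the groups, you may need far fewer cells.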